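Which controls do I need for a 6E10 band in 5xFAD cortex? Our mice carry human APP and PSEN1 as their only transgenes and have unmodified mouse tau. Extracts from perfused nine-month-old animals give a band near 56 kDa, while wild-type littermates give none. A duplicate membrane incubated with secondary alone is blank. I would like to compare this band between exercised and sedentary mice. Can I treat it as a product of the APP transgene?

Most people would start by comparing against wild-type littermates and a secondary-only blot, and that is the right approach here.

Those controls fall short when an animal also expresses human tau. Brain from a mutant human tau mouse can give a 6E10 band around 55 kDa without any human APP, possibly through cross-reaction, although the evidence is limited to one line. Such models need a tau-only control. Your mice express only mouse tau, as their littermates do, so that extra lane is unnecessary.

Go ahead with the band as provisionally APP-derived. The blank secondary-only membrane argues against IgG heavy chain, which runs at about 50 kDa. Load equal protein from both activity groups on each gel, include wild-type and synthetic Aβ lanes, and measure within the linear range, normalizing to total protein.

Because 6E10 also recognizes APP and some of its fragments, check with an APP C-terminal antibody and try recovering the band with Aβ40 or Aβ42 end-specific antibodies before describing it as an Aβ oligomer.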